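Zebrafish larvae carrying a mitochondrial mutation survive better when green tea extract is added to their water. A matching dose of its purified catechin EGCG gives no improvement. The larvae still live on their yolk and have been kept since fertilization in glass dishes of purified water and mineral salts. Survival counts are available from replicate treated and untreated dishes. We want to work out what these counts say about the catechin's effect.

The usual estimate is treated minus untreated survival, which can mislead when a mitochondrial stressor such as nipagin interacts with the supplement. Write untreated survival as S − A, where A is the additive's cost. Treated survival is S − A + B − M, where B is benefit and M is masking. Subtraction leaves B − M, so isolating B requires additive-free groups.

These larvae already encounter no preservative, making M zero. Ordinary subtraction therefore estimates B. Report no detected benefit at this dose, with uncertainty calculated across dishes.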